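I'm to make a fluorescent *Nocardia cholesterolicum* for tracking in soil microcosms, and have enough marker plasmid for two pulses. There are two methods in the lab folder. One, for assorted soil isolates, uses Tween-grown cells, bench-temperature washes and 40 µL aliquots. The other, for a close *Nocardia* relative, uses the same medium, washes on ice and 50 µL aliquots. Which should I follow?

Kinship argues for the second, but choosing by kinship assumes that related cells behave alike physically during handling. They needn't. And wherever a preparation leaves cells stuck together, something that has to get to them one by one will probably miss a good many.

The difference that bears on this is temperature, rather than aliquot size. I couldn't deduce the direction, but *N. cholesterolicum* is known to be liable to clump in cold washes, even after growth with Tween. Its clumps probably exclude DNA and take the pulse unevenly. By trusting the relative, I could spend all the plasmid and have no labelled strain for the soil.

I'll take the first method, since washing this species at room temperature can mean less clumping and many more transformants. With only one strain behind that advice, I'll still let the suspension be my guide. The culture stays off ice, and gets three water washes and one in 10% glycerol, all at room temperature. I'll inspect each resuspension, chill only the last, and add my plasmid promptly, provided no stubborn clumps remain.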